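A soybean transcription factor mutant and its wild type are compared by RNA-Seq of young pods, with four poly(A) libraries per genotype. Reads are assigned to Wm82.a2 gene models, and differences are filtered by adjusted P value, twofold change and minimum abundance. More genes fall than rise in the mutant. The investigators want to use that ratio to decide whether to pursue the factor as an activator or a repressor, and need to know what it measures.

The ratio is informative only if the entries represent mRNAs. Yet dozens of Wm82.a2 models are stretches of ribosomal DNA (rDNA), and their behavior follows from library composition.

Let a library contain N reads, of which a fraction f comes from residual rRNA. An rDNA model of length L bases captures a share a of these, so its count is afN. If a proportion m of the other reads maps, then

RPKM = 10^9 × count / (L × mapped non-rRNA reads) = [10^9 × a/(Lm)] × f/(1−f).

When a and m are similar between genotypes, the bracket cancels:

Fold change ≈ [f₁/(1−f₁)] / [f₂/(1−f₂)].

Nothing specific to the model remains, so every rDNA model moves together. Suppose f were 0.02 in the mutant and 0.06 in the wild type. All would fall about threefold. Consistent replicates would make them significant, plentiful rRNA would make them abundant, and their separate locus names would protect them from splice-variant removal. Fractional allocation of multimappers merely changes a, which cancels. On a list of a couple of hundred lower genes, this single difference could account for a quarter or more.

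The procedure follows from this result.

1. Identify models matching nuclear or organellar rRNA at roughly 90% identity over 100 bases, reviewing marginal matches. Classify ribosomal protein genes separately and retain them.
2. Measure f, counting each read once, and display it by genotype and extraction batch.
3. Remove the identified models, keep one entry per locus, then normalize and test again. Apply the abundance threshold to the higher group's mean RPKM.
4. Investigate remaining hits that covary with f within a genotype.
5. State the falling-to-rising ratio with and without rDNA, and interpret only the latter.

This reasoning has not been benchmarked, so compare the predicted shift with the observed one. It also cannot say why f differs, which requires independent measurement of unselected RNA.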